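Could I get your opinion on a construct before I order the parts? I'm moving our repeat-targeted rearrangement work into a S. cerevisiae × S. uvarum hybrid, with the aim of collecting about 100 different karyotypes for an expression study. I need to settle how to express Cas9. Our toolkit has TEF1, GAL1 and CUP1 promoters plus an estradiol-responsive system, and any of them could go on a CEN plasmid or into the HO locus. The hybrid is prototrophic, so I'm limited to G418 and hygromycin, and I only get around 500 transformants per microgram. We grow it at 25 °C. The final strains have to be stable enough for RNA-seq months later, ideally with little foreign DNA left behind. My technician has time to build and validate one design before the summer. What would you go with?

I'd use estradiol-inducible Cas9 on a CEN plasmid. Induction lets you expand a few transformants before cutting, and the plasmid can be cured, unlike an HO integration. TEF1 would kill scarce transformants, CUP1 leaks, and GAL1 depends on your hybrid's galactose response.

1. Put Cas9, the estradiol regulator and kanMX on that plasmid, and the guide on a hygromycin plasmid, introduced second. Check guide matches in both subgenomes before ordering, since their repeats differ.
2. Test 0, 10, 100 and 1,000 nM estradiol for 2, 4 and 24 hours at 25 °C, then wash it out. Favor the shortest pulse that works, since prolonged cutting tends to kill cells without adding rearrangements, probably because survivors lose CAS9 and stop changing. Your hybrid and construct may differ, so check survival and pulsed-field karyotypes.
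3. Induce many separate cultures to avoid siblings, and pick about 200 colonies.
4. Grow without drugs, confirm loss of both markers, and freeze. Recheck karyotypes after about 50 generations, keeping the stable ones.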